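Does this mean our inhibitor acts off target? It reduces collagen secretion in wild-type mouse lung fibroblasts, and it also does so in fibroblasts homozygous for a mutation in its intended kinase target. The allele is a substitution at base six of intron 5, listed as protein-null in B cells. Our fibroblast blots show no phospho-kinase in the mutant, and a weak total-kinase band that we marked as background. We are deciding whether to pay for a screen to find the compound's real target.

Hold off on the screen. Your argument requires the mutant fibroblasts to contain no target, and that weak band may be the target itself.

A substitution at +6 leaves the coding exons intact and may permit some normal splicing. Absence in B cells therefore need not carry over to fibroblasts. The Atchoum allele of GCN2 also sits at +6, and although it is reported as protein-negative in macrophages, fibroblasts carrying it make GCN2 whether or not they are irradiated. Assume that your cells retain kinase until you have done the following.

1. Obtain lung fibroblasts with a validated deletion of the kinase. This matters most, because your present lanes cannot distinguish background from residual protein.
2. Map the antibody's epitope and check whether skipping exon 5 preserves it and the reading frame. Each lost codon removes about 0.11 kDa, so a shortened product may run with the normal one.
3. Lyse untreated and activated cells of all three genotypes in denaturing buffer, and run them together.
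4. Probe parallel membranes for total and phosphorylated kinase. An empty phospho lane does not establish absence, and peroxide quenching between probes leaves the first antibody bound, where it may obstruct the second.
5. Compare the weak band with the deletion lane. If it vanishes there, it is residual kinase. Estimate its fraction as (mutant band/mutant loading signal) divided by (wild-type band/wild-type loading signal). If it appears in all three genotypes, suspect cross-reactivity.
6. Repeat the collagen assay in the deletion cells, with vehicle and inhibitor.

If the compound still reduces secretion in the deletion, you have evidence of another target and a reason to screen. If its effect disappears, action through the intended kinase remains plausible. A residual band alone cannot tell you whether the protein works, so let the deletion assay guide the spending.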